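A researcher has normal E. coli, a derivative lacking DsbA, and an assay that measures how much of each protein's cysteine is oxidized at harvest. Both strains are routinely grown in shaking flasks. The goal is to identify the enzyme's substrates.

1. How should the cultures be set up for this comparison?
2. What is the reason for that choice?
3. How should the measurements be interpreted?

1. Grow both strains from dilute inocula in sealed screw-cap tubes with no headspace, and grow an aerated pair too. Quench with cold TCA immediately on opening.
2. Ample oxygen lets some substrates become oxidized even when DsbA is missing. Equally aerated flasks can therefore give similar signals for a true substrate, whereas scarce oxygen exposes the defect.
3. Compare oxidation per unit protein between strains within each condition. A reproducible loss in the mutant marks a candidate, although a loss confined to sealed tubes does not demonstrate that it needs DsbA aerobically.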